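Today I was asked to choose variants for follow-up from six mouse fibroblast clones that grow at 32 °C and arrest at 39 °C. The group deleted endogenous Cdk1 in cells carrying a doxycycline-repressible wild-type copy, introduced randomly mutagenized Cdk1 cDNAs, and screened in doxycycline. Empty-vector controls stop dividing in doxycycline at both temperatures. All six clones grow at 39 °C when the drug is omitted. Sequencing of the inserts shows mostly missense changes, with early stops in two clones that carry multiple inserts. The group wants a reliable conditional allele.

My instinct is to favor destabilizing missense changes and put the early stops aside. When would that be wrong? It would be wrong if the cells could do without the gene in the cold and needed it only when hot. With an unmapped mutant and a whole exome, I would have to allow for that by retaining truncations and refusing to penalize dispensability at 37 °C.

Here the empty-vector control settles the question. Cells without Cdk1 cannot divide even at 32 °C, so every recovered clone must make a version that works there. Growth at 39 °C with the wild-type copy switched on also ties the defect to Cdk1. An early stop that removes much of the kinase domain cannot supply the activity, and those inserts are presumably passengers beside a functional one. I will use the conventional ranking.

1. I will separate the inserts from clones carrying several, so that I know which changes share a molecule, and exclude the early truncations.
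2. I will rank the remaining substitutions by conservation, burial in the structure and predicted destabilization, promoting any position hit independently.
3. I will rebuild each leading change alone and introduce it as a single copy into the starting cells at 32 °C. If no single change reproduces the behavior, I will try the original combination.
4. I will compare growth in doxycycline at 32, 37 and 39 °C, alongside wild-type cDNA and empty vector. A useful allele should resemble wild type in the cold and empty vector in the heat.
5. After a day at each temperature, I will examine DNA, tubulin and actin to define the arrest. I will also blot for the protein, remembering that it can lose function without disappearing.

I will recommend the allele that combines the healthiest permissive growth with the tightest arrest.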